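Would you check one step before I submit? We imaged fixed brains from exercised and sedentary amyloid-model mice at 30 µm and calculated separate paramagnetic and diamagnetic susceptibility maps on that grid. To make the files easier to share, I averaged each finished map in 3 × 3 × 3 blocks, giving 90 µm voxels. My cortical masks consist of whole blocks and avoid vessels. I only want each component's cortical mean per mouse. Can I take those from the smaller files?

Yes, you can. Trouble arises when DECOMPOSE-QSM is run on coarse data, whether acquired that way or cropped in k-space. The paramagnetic mean then climbs as diamagnetic magnitude drops, which can resemble added iron. Your components were all estimated at 30 µm and only averaged afterward. The mean of equal-sized block averages equals the mean of the voxels inside them, so your cortical values are unchanged. Extract them from the smaller files, compare the groups with the mouse as the unit, and state that separation was performed at 30 µm.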